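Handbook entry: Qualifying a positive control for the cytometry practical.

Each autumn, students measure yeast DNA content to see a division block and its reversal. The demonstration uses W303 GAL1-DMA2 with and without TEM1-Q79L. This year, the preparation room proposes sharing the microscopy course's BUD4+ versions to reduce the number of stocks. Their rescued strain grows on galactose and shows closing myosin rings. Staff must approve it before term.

The label BUD4+ means that W303's frameshift was repaired, which can cost this control its returning 1C peak.

1. Obtain parent, GAL1-DMA2, TEM1-Q79L and double strains with both repaired and frameshifted BUD4, because rescue depends on that allele.
2. Verify the block in each set, since reversal otherwise means nothing.
3. Log septin clearance, ring closure, DNA profile and growth independently, because cells can clear septins and form colonies without dividing on schedule.
4. Issue the pair whose double regains 1C, normally the frameshifted one, because that is what students will measure.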